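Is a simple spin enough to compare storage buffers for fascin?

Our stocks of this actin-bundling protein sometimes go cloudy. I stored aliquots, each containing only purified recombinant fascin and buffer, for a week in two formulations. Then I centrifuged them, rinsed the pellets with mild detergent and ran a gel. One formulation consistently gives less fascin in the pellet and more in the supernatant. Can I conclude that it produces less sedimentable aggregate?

Best answer: You can. Mild pellets are troublesome for actin-binding proteins in cell or tissue extracts, where filaments can drag down enough functional protein to hide changes in aggregation. There you would need harsher washes verified to remove actin and retain a known aggregate.

Your tubes contain only fascin and buffer, so there are no actin filaments to carry it down. Calculate pellet signal divided by pellet plus supernatant signal, correcting for the proportions loaded. Compare replicate aliquots and favour the buffer with the lower value.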